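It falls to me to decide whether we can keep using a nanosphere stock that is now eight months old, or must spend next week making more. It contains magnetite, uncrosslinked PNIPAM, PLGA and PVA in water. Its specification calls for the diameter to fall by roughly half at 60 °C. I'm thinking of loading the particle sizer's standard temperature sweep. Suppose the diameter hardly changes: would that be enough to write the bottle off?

No, because even a fresh batch could do that. The sweep pauses repeatedly around 32 °C, and crossing slowly leaves these particles large. At about 0.1 °C/min, nearly all their shrinkage disappears. I'd be blaming storage for something my programme caused, and a longer hold at the end is unlikely to rescue the reading.

I'll look up the heating rate, concentration and weighting behind the specification and match them, since hot sizes are only comparable on those terms. I'll size an aliquot at 25 °C, take it directly to 60 °C and size it again. If no rate is given, I'll use about 13 °C/min with 30 seconds to equilibrate. Then I'll cool it to 25 °C and see whether the initial distribution returns. My record will include the achieved rate and whether I used volume or intensity.

A second aliquot, stepped by single degrees from 30 to 36 °C, will locate the transition.

If the cold size is unchanged and the jump gives the specified shrinkage reversibly, the bottle stays in use.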